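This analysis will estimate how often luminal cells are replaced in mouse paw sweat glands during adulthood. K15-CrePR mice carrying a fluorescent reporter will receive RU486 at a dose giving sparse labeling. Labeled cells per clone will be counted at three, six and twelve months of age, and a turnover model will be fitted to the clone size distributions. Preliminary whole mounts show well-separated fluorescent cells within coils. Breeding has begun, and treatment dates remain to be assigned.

**Induction.** All cohorts will receive a piloted dose daily from postnatal day 5 through 9, and none afterward. Dosing at the start of adult observation, however briefly, would also mark slow-cycling myoepithelial cells, whose persistent small clones would lower the turnover estimate.

**Acceptance.** Day 22 confocal stacks will be stained for K8 and smooth muscle actin. Each mouse's labeled myoepithelial count, divided by its total labeled coil count, must be near zero, and luminal labeling must clearly exceed vehicle levels. Failure will prompt a lower early dose or validation of another driver.

**Verification.** Because findings on this window differ among laboratories, an adult-induced pilot with the identical reporter will test whether labeling broadens with age.

**Estimation.** Each harvest will include age-matched, separately housed vehicle litters, with coil, duct and epidermis scored individually against baseline. The model will use marker-confirmed luminal clones and take the three-month distribution as its starting state, so that juvenile growth is not counted as turnover. Fate switching will be considered only if myoepithelial labeling exceeds initial contamination and leak.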